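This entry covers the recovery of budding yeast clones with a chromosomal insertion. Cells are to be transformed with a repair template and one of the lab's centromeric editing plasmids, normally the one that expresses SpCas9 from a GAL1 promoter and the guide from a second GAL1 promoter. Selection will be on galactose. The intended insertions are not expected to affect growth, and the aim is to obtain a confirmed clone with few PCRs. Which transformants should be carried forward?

The GAL1 promoter appears twice on this plasmid. The copies recombine, deleting the Cas9 cassette but leaving the plasmid selectable, and the resulting colonies are large and rarely edited.

1. Count the GAL1 promoters on the map of your own plasmid. If SpCas9 has the only one and the guide uses SNR52, ignore size when picking. That design also gives mixed sizes, but without a clear difference in editing.

2. Grow the transformants on selective galactose. One workable schedule is 4 days at 30°C on plates with 20 g/L galactose, which lets the small colonies come up.

3. With two GAL1 promoters, pick small colonies, even for an insertion that should be harmless. This step matters most. A good guide gives up to nine edited clones in ten small colonies, whereas the customary choice of large ones gives about one in twenty.

4. Patch the picks to get enough cells to work with. Another 1–2 days at 30°C on the same medium will do.

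5. Run PCR across the target site and sequence the positives. Size only improves the odds, and some guides yield few or no edits in any colony.

6. Keep confirmed clones despite their slow start. Those with a harmless edit grow normally after losing the plasmid.

7. Check other vectors before investing in them. Will small colonies also be the better picks with a two-GAL1 SaCas9 or Cas12a vector, a high-copy plasmid, or other repeats placed to delete the editing machinery and spare the marker? Probably, and choosing them costs little. Before a large screen or a rebuild, genotype 8 to 12 colonies of each size from one uncrowded plate, and test several of each for the nuclease cassette by PCR. If large colonies lack both cassette and edit while small ones are edited, adopt small-colony picking for that vector too.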